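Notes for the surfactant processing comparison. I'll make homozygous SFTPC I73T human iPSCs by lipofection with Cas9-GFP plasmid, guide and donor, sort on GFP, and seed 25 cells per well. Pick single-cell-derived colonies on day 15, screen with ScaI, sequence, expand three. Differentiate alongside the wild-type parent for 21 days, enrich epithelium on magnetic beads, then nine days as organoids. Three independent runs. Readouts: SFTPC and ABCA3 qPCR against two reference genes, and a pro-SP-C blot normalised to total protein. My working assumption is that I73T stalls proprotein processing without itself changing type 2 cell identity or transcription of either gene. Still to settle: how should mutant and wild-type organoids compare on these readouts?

Pro-SP-C is made as a roughly 21 kDa precursor and trimmed on its way to lamellar bodies. I73T diverts it through the plasma membrane and endosomes, where cleavage is incomplete. That all happens after translation, so on my assumption the difference belongs on the blot.

Could editing, sorting and cloning damage pluripotency enough to fake a phenotype, given that the parent skips those steps? Cas9 expression is transient, and iPSCs routinely come through this handling able to differentiate. An occasional clone goes wrong, but it would stand out against the other two. To mislead me, all three would need a similar defect across three runs. Even then, poor differentiation would tend to give fewer type 2 cells, lowering SFTPC, ABCA3 and pro-SP-C together. It would not readily produce a build-up of processing intermediates with unchanged transcripts, so the comparison stands as designed.

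I expect SFTPC and ABCA3 mRNA to be similar in mutant and wild-type organoids, within ordinary clone and run scatter. The mutant lanes should have more pro-SP-C per unit total protein and an altered band pattern, with precursor and partly processed forms accumulating. Mature SP-C should fall, although a propeptide antibody will not detect it. I'll quantify the precursor and intermediates separately for each clone against the parent from the same run, and read their accumulation at matched mRNA as impaired processing.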